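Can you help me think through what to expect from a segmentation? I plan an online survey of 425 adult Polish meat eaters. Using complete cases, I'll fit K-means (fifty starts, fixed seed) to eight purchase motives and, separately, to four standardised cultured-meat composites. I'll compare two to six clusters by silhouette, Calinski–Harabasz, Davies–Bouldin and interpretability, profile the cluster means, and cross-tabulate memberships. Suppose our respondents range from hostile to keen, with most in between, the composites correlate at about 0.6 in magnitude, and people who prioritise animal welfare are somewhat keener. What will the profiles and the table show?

K-means minimises distances within clusters, so when respondents form a continuous cloud, it slices that cloud along its longest direction. Four composites correlated at about 0.6 put roughly 70% of their variance on one axis, here running from hostility to enthusiasm.

Since the method returns clusters from any data, you might wonder whether another subset of respondents would give different segments. For the attitude segments, that would take a small sample or several almost equally good directions in which to cut. With around 400 people and one dominant axis, some borderline respondents would switch sides, but the profiles would barely move.

Expect the cultured-meat profiles to be ordered by overall acceptance, with all four composites shifting together and any negatively scored one, such as perceived risk, running in reverse. The indices will probably favour two clusters, with modest silhouettes and means roughly 0.7 standard deviations either side of average. If you choose three for interpretability, you will get sceptics at roughly minus one, enthusiasts at roughly plus one, and a larger ambivalent group near zero. Further clusters will mostly add finer steps. These segments are useful bands along a gradient of opinion.

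The motive profiles depend on how the eight motives correlate, which you haven't specified. If animal welfare helps to separate them, as it probably will if it tracks other ethical concerns, one cluster will rate those motives above the others.

The cross-tabulation will then show a modest association. The welfare-minded cluster will be overrepresented among the keen and underrepresented among the hostile, but every motive cluster will contain people from every attitude segment. Knowing why someone buys food will shift the odds that they welcome cultured meat, while predicting any individual's segment rather poorly.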